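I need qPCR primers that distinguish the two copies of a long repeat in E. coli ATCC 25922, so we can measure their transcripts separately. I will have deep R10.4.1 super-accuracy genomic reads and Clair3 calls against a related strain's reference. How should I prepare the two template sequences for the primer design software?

Most people would paste Clair3's variants into the reference. However, Clair3 misses real SNPs in this strain's long, variant-dense repeat pair, so your primers could sit on hidden mismatches.

For each copy, inspect only primary alignments that carry well into its unique flanks. Keep the reference sequence if ample anchored reads support its full length as cleanly as reads support single-copy DNA. If they differ, remain mixed or run thin, use Medaka with the model matching your basecaller, which recovers these variants. Treat that template as unresolved, and order primers once its sequence is settled.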